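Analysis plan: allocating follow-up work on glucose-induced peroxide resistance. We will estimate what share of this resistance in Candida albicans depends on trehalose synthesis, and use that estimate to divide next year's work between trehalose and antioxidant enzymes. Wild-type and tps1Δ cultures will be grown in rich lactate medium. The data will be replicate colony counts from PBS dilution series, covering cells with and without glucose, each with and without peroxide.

The estimate depends first on whether cells survive dilution. Lactate-grown tps1Δ cells lose viability in PBS. With d as the fraction surviving that step:

Measured survival = true survival × d(stressed) / d(unstressed).

These fractions have not been shown to match. If their ratio changes with glucose, the estimated protection will be biased however well replicates agree. No general correction factor exists, so we will proceed as follows.

1. We will sample both strains in all four treatment groups. Each sample will be split equally among PBS, 1 M sorbitol and fresh growth medium, held for 20 minutes, and plated. Sorbitol is included as a candidate, since full recovery in it is not established.

2. For each strain and group, we will divide the diluent count by the medium count. Division in medium can lower this ratio, so the mutant's value will be judged against the wild type's.

3. A diluent will pass if its counts stay close to medium and the mutant fares no worse than wild type in every group. If neither passes, we will test another before proceeding.

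4. We will use matched prototrophic strains. Uridine auxotrophy is a possible confounder because trehalose is made from UDP-glucose.

5. The more sensitive mutant will receive lower peroxide doses. Together with sorbitol and prototrophic strains, this makes a workable assay, and we will use all three provided sorbitol passes.

6. Survival will be the stressed count divided by the corresponding unstressed count. Protection will be survival with glucose divided by survival without it, at the same dose within each strain. Because doses differ between strains, we will report each strain's protection separately with its dose.

Trehalose work will be scaled back only if the mutant retains protection in a diluent that has passed.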